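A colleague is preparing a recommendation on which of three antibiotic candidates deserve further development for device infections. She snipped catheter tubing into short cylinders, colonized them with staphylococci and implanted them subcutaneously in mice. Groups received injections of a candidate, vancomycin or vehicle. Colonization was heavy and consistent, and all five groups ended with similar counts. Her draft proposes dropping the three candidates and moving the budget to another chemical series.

Implanting uncut cylinders is customary and grows biofilm well, but it can hide the activity of a useful drug. With no blood passing through, the bore becomes packed with host tissue and inflammatory cells, probably limiting antibiotic entry. The protected bacteria are then shaken loose at harvest and pull every group toward the vehicle count. Since vancomycin also failed, this assay has not shown that it can detect an effect, and the budget decision should wait.

I recommend a pilot with vancomycin and vehicle. She should cut the cylinders open from end to end before colonizing them, then seat each with its inner surface down on the tissue bed, checking its position before closure. Including uncut cylinders alongside is worthwhile, because the benefit of opening is not well quantified.

For each format, she should calculate one mean log10 CFU per mouse and subtract the treated group average from the vehicle average. If the reference drug works on opened pieces, she can retest the candidates that way on separate occasions. Failure then would be a sounder reason to drop them, although success would not establish clearance of a closed device.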